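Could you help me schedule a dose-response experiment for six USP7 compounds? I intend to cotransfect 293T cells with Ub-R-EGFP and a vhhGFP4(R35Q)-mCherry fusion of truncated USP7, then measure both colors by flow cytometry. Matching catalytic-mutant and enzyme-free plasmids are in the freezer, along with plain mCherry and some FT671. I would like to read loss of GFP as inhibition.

That reading suits your construct. It becomes unreliable with wild-type vhhGFP4, whose tight binding lets inactive USP7 stabilize the reporter and can hide potent inhibitors. Your nanobody already carries R35Q, which makes the signal depend on catalysis and respond to inhibition.

Transfect the active fusion and your three controls on the first morning. Add the dilutions that afternoon, with vehicle and 10 μM FT671 as references, allowing at least 16 hours of exposure. Compare GFP at matched mCherry 24 hours after transfection. Go ahead with the plasmids you have.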